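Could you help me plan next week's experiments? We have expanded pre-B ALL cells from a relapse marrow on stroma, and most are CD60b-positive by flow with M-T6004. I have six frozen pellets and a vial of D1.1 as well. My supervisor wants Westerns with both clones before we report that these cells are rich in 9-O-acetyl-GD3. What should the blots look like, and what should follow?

Expect numerous bands with both clones, including one near 100 kDa attributed to sialylated nucleolin and another near 75 kDa. The lipid name suggests an empty lane, but these antibodies bind sugars, and protein-bound 9-O-acetyl sialic acid can survive electrophoresis and transfer. Your flow signal may therefore overstate the ganglioside by an unknown amount.

Reserve a pellet for lipids, then proceed in this order.

1. Prepare lysate in 1% Triton X-100 at pH 7.4. Probe neighboring strips with each clone, anti-nucleolin and an esterase-inactive viral hemagglutinin-esterase Fc probe for 9-O-acetyl sialic acid.

2. Bind lysate to Cancer antennarius lectin in 50 mM calcium chloride and elute with 200 mM citrate. Compare input, flow-through and eluate. Expect only a few bands to be captured. Many reactive proteins and much nucleolin pass through, so don't call them all O-acetylated.

3. Add sialidase to the eluate. The 100 kDa band should vanish as nucleolin moves to about 75 kDa. A remaining antibody-reactive doublet could mean resistant sialic acids or binding independent of them. The Clostridium perfringens enzyme favors α2,3 linkages and may be hindered by O-acetylation.

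4. Immunoprecipitate nucleolin and blot with each clone. This matters especially for D1.1, whose assignment is indirect, whereas M-T6004 is known to bind the precipitated protein. Identify other bands by mass spectrometry.

5. Incubate replicate strips with active 9-O-acetylesterase, inactive enzyme or buffer. Losing Fc probe signal only with active enzyme demonstrates O-acetylation. Repeat with the antibodies, because their need for that modification on proteins is untested.

6. Extract the reserved pellet without alkali, which removes O-acetyl groups, and look for the ganglioside by thin-layer immuno-overlay or mass spectrometry.

Base your ganglioside claim on that last step. The expected bands come mostly from one patient-derived line, so yours may differ in size and strength.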